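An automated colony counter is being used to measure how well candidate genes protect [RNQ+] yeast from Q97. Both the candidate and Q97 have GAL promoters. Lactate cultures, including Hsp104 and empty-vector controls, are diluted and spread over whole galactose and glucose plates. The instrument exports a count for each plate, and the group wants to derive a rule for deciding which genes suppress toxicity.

Plating N viable cells yields about Np colonies, where p is the fraction protected in time. With simultaneous induction, aggregation can outrun protection, keeping p small even for Hsp104. Empty vector estimates the background, Np₀, so count sparse colonies and treat a reproducible excess as support for suppression.

To raise p, grow part of each culture overnight in selective 2% galactose before plating at matched density. Protected cells can then multiply, probably as Rnq1 seeds dwindle. Call hits mainly from broad growth on these plates, after checking that Hsp104 rescues and preinduced vector stays inhibited.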